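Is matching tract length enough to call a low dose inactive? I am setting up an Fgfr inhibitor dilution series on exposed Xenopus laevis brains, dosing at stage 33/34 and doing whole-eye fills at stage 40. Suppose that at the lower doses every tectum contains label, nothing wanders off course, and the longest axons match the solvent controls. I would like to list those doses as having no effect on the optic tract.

You need one more measurement. Fgfr inhibition can halt many axons at the mid-diencephalic turn while others finish the journey. Those finishers could supply every reassuring reading you describe. Look at the thickness of the tract, which normally holds about steady past the turn but falls by around half with this defect.

Set your landmarks, edges and distal limit using pilot controls, then hide the dose labels on your lateral views. Measure straight across the tract at the turn, find its greatest width farther on, and divide the second number by the first. Do this for all good fills, innervated or otherwise, aiming for 15–30 per dose. Enter zero when no axons pass, and keep a separate count of tracts that fall short of the turn.

Read the individual widths too, because fanning at the turn lowers the ratio and fanning afterward can conceal a stall. Distal thinning with tips at the turn points to stalling, though you should check older embryos for catch-up. List a dose as showing no detectable effect only when its widths and ratio also match controls.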